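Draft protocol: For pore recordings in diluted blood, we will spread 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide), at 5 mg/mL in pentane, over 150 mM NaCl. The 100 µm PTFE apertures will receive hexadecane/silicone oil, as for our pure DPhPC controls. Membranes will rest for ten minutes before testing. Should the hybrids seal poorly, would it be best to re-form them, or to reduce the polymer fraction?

Comments: Both options retain a step borrowed from another material. Conditions that work for an established candidate can lie outside a newcomer's range, making it seem defective however often you try. Sensors based on folding DNA show this: at one temperature a strand may bind its target yet give no signal, probably because its unbound shape has changed. Screening only at that temperature would eliminate it.

Here the unvaried condition is the oil rim, which survives re-forming. You could end up blaming the polymer and diluting away the blood tolerance you wanted.

This hybrid is reported to leak with hexadecane/silicone oil and to seal with hexadecane alone, although pure DPhPC is satisfactory with either. The evidence is qualitative, and the oil might disturb either the seal or polymer packing. Change the oil first, preferably from the outset.

1. Take a chamber and film free of silicone residue.
2. Apply 4% v/v hexadecane in pentane, for controls too, and wait two minutes.
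3. Form the unchanged blend and equilibrate for five to ten minutes.
4. Check capacitance, and aim for leak conductance below 0.1 nS before adding pores.
5. If leaks persist, compare both compositions with both pretreatments, on several membranes each, before altering the blend.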